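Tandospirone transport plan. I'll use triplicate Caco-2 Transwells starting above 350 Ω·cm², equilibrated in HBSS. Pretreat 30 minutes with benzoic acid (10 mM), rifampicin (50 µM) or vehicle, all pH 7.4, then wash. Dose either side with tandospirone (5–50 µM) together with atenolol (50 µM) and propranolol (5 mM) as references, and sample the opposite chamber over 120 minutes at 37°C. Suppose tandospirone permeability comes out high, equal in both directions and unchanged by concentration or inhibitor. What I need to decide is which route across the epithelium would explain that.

High, symmetrical, unsaturable transport normally suggests passive transcellular diffusion. That reading was established on living monolayers with intact membranes, sealed junctions and working transporters, so I need to ask whether these cells will still have those properties during sampling.

The propranolol concentration is what stops me. As a permeability reference it is usually used at roughly 10–100 µM, and 5 mM is at least fifty times that. Propranolol is a cationic amphiphile that accumulates in membranes and lysosomes, injuring cells at several hundred micromolar and disrupting membranes in the millimolar range. Two hours at 5 mM and 37°C will very likely destroy the barrier. The starting resistance above 350 Ω·cm² offers no reassurance, because it precedes the exposure. Since propranolol accompanies every dose, the vehicle controls would be damaged too.

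I am much less concerned about the other compounds. Thirty minutes of neutralised 10 mM benzoate or 50 µM rifampicin is ordinarily tolerated, and micromolar tandospirone and atenolol are unlikely to do comparable harm. Washing out reversible inhibitors does weaken a negative result, however, since competition, particularly by benzoate, should largely disappear before transport is measured.

A damaged layer would give exactly the proposed pattern, with rapid passage in both directions and no response to concentration or inhibitor. Atenolol should expose this. Its permeability is normally around or below 1 × 10⁻⁶ cm/s, and here I expect it to climb towards that of propranolol.

The likeliest explanation is therefore leakage through a propranolol-damaged monolayer, and I could not assign a physiological route from it. Tandospirone may well cross intact cells passively, given its lipophilicity. To show that, I would lower propranolol to about 50 µM or put it in separate wells, keep the inhibitors present throughout, and confirm that resistance stays high and atenolol permeability stays low through the full 120 minutes.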